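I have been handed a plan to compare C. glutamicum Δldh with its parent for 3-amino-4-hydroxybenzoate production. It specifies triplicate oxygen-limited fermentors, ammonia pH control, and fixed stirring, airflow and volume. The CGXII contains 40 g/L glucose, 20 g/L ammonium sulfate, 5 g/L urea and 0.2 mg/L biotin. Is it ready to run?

A mutant on defined medium makes me pause, because a missing ingredient can make a capable strain look defective. In this system, CGXII without urea can leave Δldh at half its parent's biomass, inviting a mistaken verdict about NAD+ regeneration. Reduced ammonia dosing or a lack of urea-derived CO2 may be why.

That trap requires the omission, and this recipe already has the standard amount of urea. Its absence therefore cannot explain any growth gap, and I need no extra supplemented group. I will run the plan as written, compare titre per dry biomass alongside absolute titre at a common time, and take a promising mutant into fed-batch against its parent.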